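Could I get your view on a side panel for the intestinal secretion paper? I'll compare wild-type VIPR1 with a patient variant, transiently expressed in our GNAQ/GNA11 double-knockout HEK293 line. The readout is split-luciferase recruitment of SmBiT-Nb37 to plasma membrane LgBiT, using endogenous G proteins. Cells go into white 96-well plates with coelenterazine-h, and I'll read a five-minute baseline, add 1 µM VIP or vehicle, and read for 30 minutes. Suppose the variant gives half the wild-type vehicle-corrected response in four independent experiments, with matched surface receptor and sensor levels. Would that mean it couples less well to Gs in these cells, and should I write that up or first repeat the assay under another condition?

We should start with what makes the light. Nb37 recognises the opened, nucleotide-free form of Gαs, so its arrival at the membrane reports a step very close to receptor coupling. It can also stabilise that form and perturb the cycle, but with matched sensor levels we impose that equally on both receptors. There is little downstream amplification, and endogenous Gs comes from the same cell line in both arms.

Could VIP be changing the signal by another route? VIPR1 can engage Gq, which might alter membrane lipids, calcium and kinase feedback differently for the variant. Our knockout largely removes that route, so a Gq inhibitor would add nothing. Coelenterazine-h decays over half an hour, but the baseline and parallel vehicle wells account for that drift, and similar sensor levels give us little reason to expect very different substrate consumption.

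Then there is the ligand. At 1 µM, VIP is far above the concentration needed to occupy wild-type receptor, so a modest affinity loss would not halve the response. A very large loss could, which is a reason to state the dose in our claim. Poor delivery to the surface, the usual dull explanation for a weak variant, is already excluded by our matched expression.

VIP also drives internalisation, and our sensor only sees the plasma membrane. Faster removal of the variant could shrink a 30-minute integral, but we would see that as a similar initial rise followed by an earlier fall. We are already recording those kinetics, so this needs no new experiment. Four independent replicates are reasonable for a consistent twofold effect.

We should write it up without repeating under another condition, as reduced Gs coupling at the plasma membrane in these cells at 1 µM VIP. Show the time courses, so that the claim rests on the initial rise as well as the total. With the deficit present early, I would be fairly confident in that reading.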